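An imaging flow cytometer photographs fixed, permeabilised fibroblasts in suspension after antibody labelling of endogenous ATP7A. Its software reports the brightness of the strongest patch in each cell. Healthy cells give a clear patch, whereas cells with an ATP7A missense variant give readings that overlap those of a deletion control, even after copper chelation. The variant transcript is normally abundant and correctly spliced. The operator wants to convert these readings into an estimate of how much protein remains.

Begin with how a patch gets its brightness. Suppose a cell contains N molecules, with a fraction f lying in a patch of area A. With background B and signal k per molecule, brightness is approximately

I = B + kNf/A.

The patch is detectable only when kNf/A exceeds background variation. Golgi localisation puts a large fraction into a small area. Spreading those molecules over ten times the area cuts the excess brightness tenfold, exactly as destroying nine tenths of them would. The reading therefore cannot determine N, and a normal amount can resemble a deletion.

A Western blot removes the geometry, since lysis pools every compartment. Load equal total protein from variant, healthy and deleted cells, keep exposures linear, and calculate

Fraction remaining = (variant band/its loading control) ÷ (healthy band/its loading control).

A value near one indicates failed Golgi concentration, while a low value with normal RNA suggests instability. Expect the former provisionally, although few lines support that expectation. More sensitive imaging may reveal dispersed protein, which you can check using copper-loaded healthy cells.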